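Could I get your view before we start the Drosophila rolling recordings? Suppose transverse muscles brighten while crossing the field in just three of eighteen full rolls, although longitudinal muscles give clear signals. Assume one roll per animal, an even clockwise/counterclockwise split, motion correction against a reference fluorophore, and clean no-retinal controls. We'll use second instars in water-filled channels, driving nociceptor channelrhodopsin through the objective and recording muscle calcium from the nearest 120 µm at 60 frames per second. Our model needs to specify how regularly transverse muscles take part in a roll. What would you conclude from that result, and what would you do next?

Three of eighteen is the frequency with which transverse muscles brighten while passing through the nearest 120 µm. The model needs the frequency with which they activate anywhere during a roll. A second instar is a few hundred micrometers thick, so equating these assumes that the visible part of each revolution represents the rest.

Clear longitudinal signals argue against a general failure of imaging or stimulation. The reference fluorophore addresses motion artifacts, the no-retinal controls address responses to light alone, and 60 frames per second should resolve muscle calcium transients. None of these establishes what happens out of view.

Does rotation solve that by bringing every muscle past the objective? It shows every muscle, but at a restricted phase. A rolling larva maintains a bend while its body wall rotates through it, so muscles cycle between the stretched and shortened sides. With the bend lying roughly in the channel's plane, the near surface shows mainly one of those transitions. Transverse muscles recruited during the opposite transition could fire on every roll and rarely brighten in view, while longitudinal muscles with different timing remain conspicuous.

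Would the even split of directions supply both transitions? Only if rotation reverses independently of the bend. If clockwise and counterclockwise rolls are mirror images, both reverse together and the objective sees the same phase. The three positive rolls might simply have had a different relationship between bend and rotation.

I would therefore leave participation undetermined and keep one in six out of the model. Since recording has not started, arrange to image the opposite surface as well, using a second objective or a mirror path while keeping the stimulation side fixed, and align activity to each muscle's position relative to the bend.

If transverse muscles brighten consistently in the previously hidden phase, model them as regular, phase-locked participants. If they remain silent through the whole cycle in most rolls, model their recruitment as occasional, using the frequency from those fuller recordings.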